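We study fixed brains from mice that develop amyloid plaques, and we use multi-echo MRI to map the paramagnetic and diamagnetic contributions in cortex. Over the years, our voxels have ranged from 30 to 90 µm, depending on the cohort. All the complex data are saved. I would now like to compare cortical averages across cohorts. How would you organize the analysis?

First bring every scan to your coarsest resolution by cropping k-space at a fixed field of view, and rebuild the maps from there. That means new unwrapping, background removal, per-echo inversion and DECOMPOSE-QSM fitting, with kernels of constant physical size. Resampling finished maps is insufficient.

You might expect coarse voxels to weaken both contributions. In this tissue they weaken the diamagnetic one but strengthen the paramagnetic one, so a cohort can falsely appear iron-rich. The size of this shift is not well established, so measure it by reconstructing your finest scans at several resolutions.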